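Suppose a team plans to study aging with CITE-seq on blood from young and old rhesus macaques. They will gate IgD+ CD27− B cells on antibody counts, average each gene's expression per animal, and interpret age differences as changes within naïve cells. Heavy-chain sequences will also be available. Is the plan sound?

A gate's mean expression is the weighted mean of every cell type inside it. With memory fraction f, naïve mean N and memory mean M on a linear scale,

Y = N + f(M − N).

Even if N and M are identical across groups,

ΔY = Δf(M − N).

Unequal mixtures therefore suffice to produce a difference. In human blood CITE-seq, f can approach a third and vary with disease, although labs' results differ and fluorescence sorts appear much cleaner. For aging macaques, this is a risk to check.

Every gated cell already satisfies the IgD and CD27 thresholds, so estimating f requires independent evidence. Score heavy-chain isotype and mutations in a few animals per age group, using suitable macaque germline references and memory fractions as positive controls. Isotype misses unswitched memory, while slight mutation alone proves no contamination.

Keep the plan if both groups are unswitched and nearly unmutated. If memory-like sequences are common, review the staining, estimate f per animal, and claim intrinsic aging effects only where they survive accounting for it.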